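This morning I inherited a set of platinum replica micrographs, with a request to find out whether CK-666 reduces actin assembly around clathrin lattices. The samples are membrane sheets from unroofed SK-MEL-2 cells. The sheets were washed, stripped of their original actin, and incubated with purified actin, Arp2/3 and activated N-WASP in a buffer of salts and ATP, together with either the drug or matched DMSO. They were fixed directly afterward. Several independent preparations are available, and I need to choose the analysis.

The networks in these images grew during the final incubation, so what matters is what surrounded Arp2/3 while the drug was present. When living cells receive CK-666 in 2–10% serum, branched actin remains abundant, possibly through drug inactivation or stimulation of the complex. That would call for a move to 0.1% serum and an equally starved vehicle group.

Here, though, the drug met purified proteins on washed membranes in a defined buffer. There was no serum in the reaction to act by either route. Starving the source cells would add nothing to the inhibition, and the existing DMSO samples are the right control.

I will go ahead with the ordinary comparison. After coding the filenames, I will sample fields by the same rule in both conditions, record the fraction of lattices with adjoining branched actin, and measure the area of those networks. I will average within each preparation and report the paired difference between drug and vehicle with a confidence interval, treating preparations as the replicates.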